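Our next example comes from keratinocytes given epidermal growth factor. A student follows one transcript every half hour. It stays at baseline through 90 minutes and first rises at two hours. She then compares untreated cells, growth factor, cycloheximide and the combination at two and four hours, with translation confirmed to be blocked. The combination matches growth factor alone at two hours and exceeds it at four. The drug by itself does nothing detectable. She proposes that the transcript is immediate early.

A quick verdict of "too slow, it must be secondary" would put this transcript in the wrong class. Immediate early means that induction can proceed without new protein, and some such transcripts take two hours to appear.

You might have a better objection. Can't resistance at two hours be deceptive? It can, when the transcript began rising well before you looked. Cycloheximide stops cells making feedback repressors and switches on stress kinases, and we think that is how an initially weakened response makes up lost ground. You arrive late, see matching levels and miss the deficit.

But look at when her transcript starts. Nothing happens through 90 minutes. At one hour there was no induction to inhibit. Her two-hour sample catches the onset, so we can read it in the normal way.

Let's do that. First, check that the drug-only and combined cultures had equal exposure, for instance 20 μM beginning ten minutes before stimulation. Second, verify that growth factor significantly induces the transcript at each time you intend to use. Third, put the measurements on a linear scale, calling untreated U, stimulated S, cycloheximide alone C and both B. The fraction inhibited is 1 − (B − U)/(S − U). Fourth, allow for an additive drug effect with 1 − (B − C)/(S − U). Her C matches U, so the answers agree.

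Finally, apply our working boundaries. Above 80%, with no drug-only effect, we would say clear second phase. Between 20 and 80% early on, we would say probable second phase. Below 20% from the first rise onward, we say immediate early. She has roughly zero at onset and a negative value later, which simply means superinduction. Sketch the four curves and you will find no lag followed by recovery.

So she is right. She can report an immediate early response to this stimulus in these cells, using the samples she already has.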